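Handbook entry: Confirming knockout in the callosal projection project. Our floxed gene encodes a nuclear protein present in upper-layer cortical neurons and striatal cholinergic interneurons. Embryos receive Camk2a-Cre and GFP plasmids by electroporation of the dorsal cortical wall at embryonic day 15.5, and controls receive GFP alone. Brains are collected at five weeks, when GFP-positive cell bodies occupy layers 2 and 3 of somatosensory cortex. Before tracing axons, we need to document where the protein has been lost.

Most people would start by staining for the protein and scoring GFP-positive cortical neurons, and that is the right procedure here.

1. Record how Cre was delivered, because this determines which cells can recombine. An inherited BAC Camk2a-iCre transgene is present in every cell and recombines in most striatal cholinergic interneurons, so it would require a separate assessment of them. Our plasmid enters dorsal cortical progenitors, which do not produce those interneurons. That assessment is unnecessary.
2. Stain experimental and control sections together, so that batch variation cannot resemble protein loss.
3. Select cells in the GFP channel before viewing the protein channel, so that the outcome does not influence selection.
4. Calculate the protein-positive fraction of GFP cells in each mouse, since the animal is the independent unit. Divide the Cre group's mean by the control mean and subtract from one to obtain knockout efficiency.
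5. Report deletion in electroporated cortical neurons and proceed to tracing. Expect neighboring GFP-negative neurons to keep their staining, because electroporation reaches only some cells.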